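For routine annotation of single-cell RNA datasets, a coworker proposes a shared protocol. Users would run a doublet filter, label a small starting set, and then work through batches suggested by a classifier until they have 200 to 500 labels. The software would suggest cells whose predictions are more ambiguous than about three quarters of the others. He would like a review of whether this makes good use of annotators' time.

The suggestion rule needs replacing. On filtered data with this many reliable labels, sampling at the 75th percentile of uncertainty consistently yields a poorer classifier than random picks. Users would be better off without the suggestions. Exclusions should rest on the doublet filter and on independent confirmation that a particular profile is a doublet or debris.

The protocol should specify 20 starting cells, obtained by taking turns among the expected types and choosing the remaining cell with the highest average marker expression for each. Once those are labeled, it should fit a random forest to 20 principal components of scaled, centered log expression. It should then present the ten cells with the greatest entropy across class probabilities, retrain on the answers, and continue until the budget runs out.

That combination is consistently better than random picks, even if the starting cells may explain a share of the benefit. Approve the protocol with the marker start written in and the suggestions moved to maximum entropy.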